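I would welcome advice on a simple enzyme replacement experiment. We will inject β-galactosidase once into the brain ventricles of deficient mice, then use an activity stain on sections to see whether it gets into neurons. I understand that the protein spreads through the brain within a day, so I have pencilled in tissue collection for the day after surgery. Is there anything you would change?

Neuronal staining develops as active enzyme accumulates inside the cells, and this lags well behind its spread through the brain as a whole. For the first day, expect color chiefly along blood vessels, with hippocampal neurons following at about two days. Your schedule could therefore give a false negative.

Take the main set of brains at 48 hours. That timing has only modest support, so hold any extra mice until day three or four. Should you see stained vessels beside blank neurons, extend the interval before concluding that uptake failed.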